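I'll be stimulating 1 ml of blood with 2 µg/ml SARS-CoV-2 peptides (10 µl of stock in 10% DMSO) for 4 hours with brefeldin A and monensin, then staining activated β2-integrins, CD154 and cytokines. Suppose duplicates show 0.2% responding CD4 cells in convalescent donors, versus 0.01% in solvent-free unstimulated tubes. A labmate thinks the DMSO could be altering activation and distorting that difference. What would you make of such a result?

The size of the solvent exposure comes first. Adding 10 µl of 10% DMSO to 1 ml of blood gives about 0.1% DMSO. The stimulated and unstimulated tubes do therefore differ in something besides peptide, and DMSO can affect lymphocytes. However, appreciable effects generally appear at around 1% or above, or with prolonged exposure, and tend to be suppressive. Four hours at 0.1% is well within ordinary conditions for peptide stimulation.

To explain the result, the solvent would have to raise the background twentyfold, from 0.01% to 0.2%, by inducing integrin activation together with CD154 and cytokine production in a small subset of CD4 cells. That coordinated response is characteristic of T cell receptor engagement and is implausible for this dose of DMSO. Even a doubling of background would only reduce the net response from 0.19% to 0.18%. Mild suppression would make the measured response a slight underestimate.

The rarity of the cells is another possible limit, but 1 ml of blood contains roughly 500,000 to a million CD4 cells. Acquiring even 100,000 would give about 200 responding events against 10 in the control. The background would be somewhat imprecise, but the separation would be clear.

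The result is best read as a real peptide-specific CD4 response of about 0.19% after background subtraction, a plausible frequency in convalescent donors. Adding 10 µl of 10% DMSO to future control tubes is an easy way to match the conditions exactly, but it should leave the background near 0.01%, and its absence does not undermine this comparison.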